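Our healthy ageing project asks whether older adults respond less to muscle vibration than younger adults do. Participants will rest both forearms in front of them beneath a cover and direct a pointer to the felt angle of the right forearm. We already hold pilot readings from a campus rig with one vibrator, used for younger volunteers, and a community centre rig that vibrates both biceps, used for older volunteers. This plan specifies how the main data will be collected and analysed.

A quick comparison of those readings could blame age for a difference created by the left vibrator. With parallel forearms, stimulating the second biceps cuts the judged arm's extension illusion by around 2–3°, about a fifth. Both age groups will therefore follow one procedure, and the main age comparison will use right-only vibration in the same posture.

1. We will place the left forearm either parallel to the right or rotated outward about 90° at the same elevation, where its influence should largely vanish. Both arms will stay hidden and still.

2. In each posture, left vibration will be on or off, while the right biceps is always vibrated. All four conditions will be repeated at least three times in random order.

3. Participants will contract both arms' flexors at the test angle for three seconds at 30–50% effort, relax, and give a baseline judgement. After 30 seconds at 70–80 Hz and about 1 mm, they will judge again while vibration continues.

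4. Rests will last until baselines return, because much of the illusion can persist half a minute after switch-off.

5. With angles measured above horizontal, illusion equals baseline minus vibrated judgement. Each person's reduction equals one-arm minus two-arm illusion, calculated per posture. A repeated-measures posture-by-vibration interaction will test whether it is greater with parallel arms. We will size this test for 2° using pilot variability in the paired differences.

6. Participants will judge the vibrated left arm in both postures. Comparable illusions will suggest that rotation has left the stimulus effective.

7. Finally, we will vibrate both parallel arms, take a judgement, and either stop or continue left vibration for 30 seconds before another. Stopping should give roughly 3° more extension than continuing, which controls for drift.

These expectations rest on limited evidence from young men's right arms. We will estimate the reduction in each age group instead of applying a fixed correction.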